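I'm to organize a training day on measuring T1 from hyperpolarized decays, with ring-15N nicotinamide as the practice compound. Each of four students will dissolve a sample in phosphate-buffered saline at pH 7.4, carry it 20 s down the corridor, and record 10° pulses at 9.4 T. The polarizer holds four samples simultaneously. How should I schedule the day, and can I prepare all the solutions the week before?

Queuing for build-up would normally be the headache, but all four samples can polarize together.

The timetable does assume that something measurable survives an interval that nobody measures. We'll determine the lifetime in a strong field, after exposing the spins to a weak one, where relaxation can be many times faster. A compound can thus seem ideal on paper and arrive with nothing left.

Our corridor is that interval. Neutral nicotinamide lasts over ten seconds at 9.4 T, but its ring polarization may decay with a time constant of only 2–3 s on the way. Proton exchange might be responsible, though that isn't established. I could have four students with no curve to fit, each blaming their own technique.

I'll plan around ordinary water at pH 12–13, in which the label can survive with neither a protective additive nor a carrying magnet. Mild alkali would be a poorer choice, because the lifetime goes on growing nearly ten units above the pKa. Heavy water doesn't fix the neutral version, and can give lower T1 and polarization in the alkaline one.

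Other groups have had mixed outcomes, so the preceding week gets a rehearsal comparing saline with the alkaline solvent, including a pH reading after dissolution. I can freeze the concentrate then, provided that it contains no base, which would hydrolyze it. On the morning, I'll mix 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, and adjust to pH 13. If the rehearsal succeeds, the students can go consecutively, in goggles and gloves, and acquire without neutralizing.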